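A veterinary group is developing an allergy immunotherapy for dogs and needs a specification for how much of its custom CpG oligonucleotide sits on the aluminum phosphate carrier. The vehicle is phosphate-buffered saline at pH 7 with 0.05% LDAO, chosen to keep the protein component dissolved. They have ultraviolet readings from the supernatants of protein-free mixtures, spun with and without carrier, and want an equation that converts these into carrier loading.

Begin with what sets each reading. Let A be the absorbance if all CpG stays dissolved, and f the fraction adsorbed. Let r and s be the fractions of unbound CpG remaining soluble without and with carrier. The control reads Ar and the sample reads A(1 − f)s, so

apparent loading = 1 − (1 − f)s/r.

The familiar ratio gives f only if s equals r. That is unsafe to assume here, because 0.05% LDAO can remove CpG from both tubes, perhaps unequally. It seems to precipitate the oligonucleotide even when neutral, isotonic solutions look transparent. With a negatively charged carrier, f should be small, so suspect this route first.

Two readings cannot resolve these unknowns. Obtain A from an identically processed tube lacking both carrier and detergent, using a matched blank, and calculate r = control/A. Evidence is limited and conflicting, so this oligonucleotide needs its own test.

Lower LDAO until r equals one within replicate error. Only then estimate f = 1 − sample/control, and confirm recovery with protein present before fixing the specification.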